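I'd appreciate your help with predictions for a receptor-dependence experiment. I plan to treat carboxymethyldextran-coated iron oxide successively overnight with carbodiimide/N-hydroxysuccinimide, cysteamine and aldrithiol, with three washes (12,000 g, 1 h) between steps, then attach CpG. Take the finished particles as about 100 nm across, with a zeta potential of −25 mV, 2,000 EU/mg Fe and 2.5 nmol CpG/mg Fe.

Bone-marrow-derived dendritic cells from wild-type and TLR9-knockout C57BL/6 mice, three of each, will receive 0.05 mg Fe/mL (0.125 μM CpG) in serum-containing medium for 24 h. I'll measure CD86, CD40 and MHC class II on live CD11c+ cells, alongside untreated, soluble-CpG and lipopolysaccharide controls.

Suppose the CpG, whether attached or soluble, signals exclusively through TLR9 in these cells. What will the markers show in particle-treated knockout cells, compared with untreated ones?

Let's follow everything that reaches the cells. The CpG arrives at 0.125 μM, and whether it stays attached or comes off, we have stipulated that it does nothing without TLR9.

Next we follow the carrier and linker. The washes should remove most small reagents, and carboxymethyldextran-coated iron oxide is usually a weak stimulus, so we expect little from those.

Endotoxin, however, can adsorb to particles and pellet with them, and our figure describes the finished material. Multiplying 2,000 EU/mg by 0.05 mg/mL gives 100 EU/mL, or roughly 10 ng/mL of lipopolysaccharide. Dendritic cells respond at around 0.1–1 ng/mL, serum helps deliver it, and the knockouts retain TLR4. Adsorption would have to mask nearly all its activity to keep them quiet.

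So we expect CD86, CD40 and MHC class II to rise clearly in particle-treated knockout cells, possibly approaching the wild-type and lipopolysaccharide responses, while soluble CpG leaves them at baseline. That would not show TLR9-independent CpG signalling. To test receptor dependence, we should remake the particles with endotoxin-free materials, aiming below about 0.1 EU/mL in culture (2 EU/mg Fe), and include identically processed CpG-free particles. TLR4 blockade would help confirm the cause in the current batch.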